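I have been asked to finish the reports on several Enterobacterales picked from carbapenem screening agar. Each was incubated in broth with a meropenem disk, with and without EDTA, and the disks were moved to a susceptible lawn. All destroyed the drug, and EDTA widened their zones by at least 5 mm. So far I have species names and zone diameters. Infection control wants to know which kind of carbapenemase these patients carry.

Writing "metallo-β-lactamase" now could mislabel a susceptible organism that has only a chromosomal serine enzyme. These tubes hold roughly 500 times the cell density of an MIC test, so feeble hydrolysis can empty a disk. EDTA plus meropenem may restore the zone merely by suppressing the cells. That mechanism is inferred, and its frequency is unknown. Growth on screening agar does not prove resistance either.

I will report the zones as positive, with carbapenemase and class unconfirmed, and ask that precautions continue. Then I need carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with a metalloenzyme gene confirms the usual reading.

Susceptibility with negative PCR would suggest a false positive, but I cannot stop there, because IMP-27 producers can look much the same. For those isolates I will repeat the inactivation test with imipenem and imipenem-relebactam disks, alongside known serine and metalloenzyme controls. A zone restored by relebactam supports a serine enzyme, while the metalloenzyme control should stay unchanged. Anything unresolved gets sequenced. Nobody comes off precautions before the inhibitor or sequence evidence is in.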